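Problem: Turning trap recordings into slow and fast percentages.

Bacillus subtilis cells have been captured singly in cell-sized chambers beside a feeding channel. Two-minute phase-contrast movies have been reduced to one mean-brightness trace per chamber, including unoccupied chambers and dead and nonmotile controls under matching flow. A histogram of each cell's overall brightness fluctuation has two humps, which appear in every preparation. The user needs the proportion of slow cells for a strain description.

Likely difficulty: The customary fix is to fit a Gaussian to each hump and quote the weights, but this assumes that each cell keeps one behavior. Closely confined swimmers can pass in and out of prolonged sluggish periods. The lower hump then includes able cells that happened to be sluggish for most of the movie, and fresh preparations simply repeat the overcount.

Diagnosis: Return to the brightness traces. In a moving window of about 5 seconds, divide the standard deviation by that of an unoccupied chamber to obtain M(t). Inspect these curves individually. Moves between low and high levels within one curve mean that the humps cannot simply be read as two cell types. If no cells switch, the original fit is adequate.

Remedy:

1. Establish baseline M values from the dead and nonmotile controls. Do not use them to exclude cells, as roughly half the lower hump could disappear.
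2. Combine the windowed values with equal weight per cell. Fit two Gaussians and take the intersection of the weighted curves as the boundary. If two modes are absent, stop and show the distribution.
3. For every cell, measure the length of its sluggish periods and the share of windows, q, under the boundary.
4. Label cells persistently slow (q > 0.9), persistently fast (q < 0.1), or switching. These limits are unvalidated starting values.
5. Quote the three proportions with the movie length. If only two fit the description, use persistently slow and capable of fast swimming. Give average q separately as the share of time spent slow, and count the persistently slow cells that match nonmotile controls.

Verification: No dependable correction factor is known, so measure the gap from the original fit yourself. Try other windows, other limits, and truncated movies. A slow proportion that keeps shrinking with duration is an upper bound and calls for longer movies. Bootstrap cultures and cells, never the overlapping windows.

Limits: M is not a speed, and another chamber shape may change the switching.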